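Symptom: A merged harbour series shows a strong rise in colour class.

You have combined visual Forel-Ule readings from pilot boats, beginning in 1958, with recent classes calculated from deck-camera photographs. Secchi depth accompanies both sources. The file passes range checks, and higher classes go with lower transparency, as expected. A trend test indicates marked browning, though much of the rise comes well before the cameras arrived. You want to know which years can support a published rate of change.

Likely cause: Camera software assigns all 21 classes, but the physical scale consists of two sets, Forel (1-11) and Ule (12-21). Boats carrying only Forel would have recorded class 16 water at least five classes too low, or left a blank. Adding Ule then mimics browning. Capped values pass range checks and can still correlate with transparency.

Work through these steps before filtering outliers, which could remove the few correct early readings.

1. Check whether the logs numbered Ule tubes separately, and convert those entries. Then set values outside 1-21 to missing.
2. Plot annual class counts, pooling stations that shared equipment. List each year's maximum and its shares of blanks, 11s and readings of 12 or more.
3. Repeat for Secchi depths of 2 m or less. Adjust this rough cutoff to where high classes are common in known full-scale years.
4. Multiply each year's number of turbid samples by the share of comparable full-scale samples reaching 12. For example, 50 samples and a share of 0.6 would predict 30. Finding almost none indicates a probable cap, documented or not, especially with excess 11s or blanks.
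5. Locate the start of consistent Ule readings. An isolated earlier year may reflect occasional use.
6. Refit from there, excluding capped periods whole. Removing only their turbid rows would leave an artificially clear baseline. If too little remains, analyse Secchi depth, noting that whole-metre readings can conceal change in very murky water.

Confirm the diagnosis by comparing periods at matched station, season and Secchi depth. A ceiling lifting everywhere at once without altered transparency implicates equipment. This check matters because green blooms can stay below 12, and the evidence for this fault is limited and indirect. Report the trend before and after exclusion.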